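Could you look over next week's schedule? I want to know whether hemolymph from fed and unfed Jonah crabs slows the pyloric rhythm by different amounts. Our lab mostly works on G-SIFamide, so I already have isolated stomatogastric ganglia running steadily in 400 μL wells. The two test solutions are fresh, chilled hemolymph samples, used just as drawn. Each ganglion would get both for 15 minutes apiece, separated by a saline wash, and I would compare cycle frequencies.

A hasty analysis that ignored your pairing could bury the feeding effect under differences between ganglia. Keep your crossover. One exposure per ganglion becomes necessary when G-SIFamide is added to hemolymph, or applied at 10 μM in saline, because gastric mill activation then stays suppressed for hours while pyloric responses persist. You are adding no peptide.

Randomize and balance the order, match well temperatures, and wash for 60–90 minutes, confirming that baseline frequency returns. Express each response as a change from its preceding baseline, then run a paired comparison across ganglia.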